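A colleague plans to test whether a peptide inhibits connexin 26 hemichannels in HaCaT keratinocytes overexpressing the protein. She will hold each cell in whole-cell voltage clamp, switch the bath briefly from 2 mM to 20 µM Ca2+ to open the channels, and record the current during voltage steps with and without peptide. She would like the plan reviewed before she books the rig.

The plan is sound. In these cells, 20 µM Ca2+ causes trouble when it is the starting level for restoring Ca2+ and integrating an indicator trace. It abolishes the delayed wave that supplies much of the area, so that assay should start at 60 µM. Her readout, however, is current measured directly at a controlled voltage, and it needs no wave. A brief drop in Ca2+ opens the channels she wants to measure. She should keep 20 µM and compare the currents with and without peptide as planned.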